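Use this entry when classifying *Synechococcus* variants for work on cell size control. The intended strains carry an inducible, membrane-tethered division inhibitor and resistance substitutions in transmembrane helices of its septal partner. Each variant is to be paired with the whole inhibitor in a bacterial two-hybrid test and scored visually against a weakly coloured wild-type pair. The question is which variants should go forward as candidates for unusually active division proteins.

1. Leave variants with unchanged colour unclassified. Resistant *Bacillus subtilis* FtsW variants can give normal-looking colour with full-length YneA despite weakened association and no visible recruitment. A cyanobacterial pair could conceivably do likewise.

2. Image first, since this tests recruitment directly. Put each substitution at the native locus and view tagged inhibitor with an independent ring marker, inducing variant and wild type identically.

3. Blot for intact fusion at comparable abundance, because degradation or poor expression can also erase a septal signal. Once these are excluded, diffuse inhibitor with intact rings indicates failed recruitment.

4. Seek a stable, independently localizing segment through truncations or domain swaps. Ignore toxicity, as YneA's informative segment does not arrest division.

5. If one exists, try it in the two-hybrid against wild-type and variant targets, beside whole inhibitor and negative controls. For YneA, this exposes the loss that the whole protein misses.

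6. File variants that lose both recruitment and segment binding as recruitment-defective. Send those that still recruit inhibitor forward for activation and tolerance tests.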